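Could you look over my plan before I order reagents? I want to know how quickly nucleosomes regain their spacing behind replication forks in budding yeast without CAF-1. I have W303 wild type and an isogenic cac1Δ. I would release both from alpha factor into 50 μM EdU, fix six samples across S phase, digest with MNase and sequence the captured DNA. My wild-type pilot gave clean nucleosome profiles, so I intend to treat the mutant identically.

Matching EdU doses is customary, but 50 μM can activate the checkpoint and cripple S phase in cac1Δ while sparing wild type. You could be comparing stressed cells with healthy ones, however late you harvest. The evidence is only qualitative, so check progression and checkpoint activation with and without EdU.

Label both strains by density instead. Grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy, arrest, transfer to light medium and release without EdU. Fractionate each MNase digest's DNA on CsCl, then sequence and compare replicated heavy-light and unreplicated heavy-heavy fragments.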